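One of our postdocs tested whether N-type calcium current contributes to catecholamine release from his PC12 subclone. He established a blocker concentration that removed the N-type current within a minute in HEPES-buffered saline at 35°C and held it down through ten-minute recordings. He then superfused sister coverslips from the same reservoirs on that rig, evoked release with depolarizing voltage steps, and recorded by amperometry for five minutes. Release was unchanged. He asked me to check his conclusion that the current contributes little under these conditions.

His reading is sound. A dose established in saline becomes doubtful when the biological assay moves into culture medium, where a blocker can lose much of its effect within minutes even without serum. Here, current and release were measured in the same solution, delivered by the same rig, over a period covered by his recordings. Strong block has therefore already been verified under assay conditions, and he needs neither another calibration nor a higher dose. He should report treated release relative to control, with its confidence interval, and keep his conclusion.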